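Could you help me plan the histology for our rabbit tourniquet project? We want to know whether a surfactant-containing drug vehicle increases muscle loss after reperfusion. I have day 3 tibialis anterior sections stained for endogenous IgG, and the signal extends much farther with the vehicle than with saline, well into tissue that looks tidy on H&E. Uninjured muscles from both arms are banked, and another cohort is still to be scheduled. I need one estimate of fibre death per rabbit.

Schedule that cohort for about day 6. The tidy tissue may have admitted IgG without dying, so a total positive count could wrongly condemn your vehicle. Such recovery has only slender support, from mice with reduced autophagy, and needs testing in rabbits.

1. Scan entire sections stained for IgG, laminin and nuclei, alongside serial H&E and embryonic myosin.
2. Calibrate intensity and fibre size against each arm's banked controls.
3. On coded slides, score positive fibres with surrounding or invading cells, usually small or distorted, as necrotic. Score those with normal dimensions and outline, peripheral nuclei and no infiltrate as leaky. Keep regenerating and doubtful fibres apart.
4. Calculate 100 × necrotic fibres / total fibres per rabbit, and repeat for leaky fibres. Add the infiltrated area and its necrotic fibre density.
5. Revisit the same zone in the later cohort. Recovery should leave large, IgG-negative fibres with peripheral nuclei and a dystrophin rim. Replacement should leave small fibres with central nuclei and embryonic myosin. IgG fades either way.

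Avoid rabbit primary antibodies, since their secondary would also detect the IgG inside fibres.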